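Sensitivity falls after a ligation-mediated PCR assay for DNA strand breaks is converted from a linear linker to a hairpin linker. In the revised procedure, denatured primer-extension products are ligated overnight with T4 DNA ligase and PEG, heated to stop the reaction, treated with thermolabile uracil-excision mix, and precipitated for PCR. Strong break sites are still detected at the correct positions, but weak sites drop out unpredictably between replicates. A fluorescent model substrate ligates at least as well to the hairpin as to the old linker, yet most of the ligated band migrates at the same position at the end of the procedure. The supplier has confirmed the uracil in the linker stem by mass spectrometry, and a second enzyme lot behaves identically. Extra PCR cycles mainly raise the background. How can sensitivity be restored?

Purify the ligation before uracil excision. The unchanged band suggests that most hairpins stay closed, leaving too few amplifiable molecules at weak sites. The likeliest reason is that the thermolabile mix can cut ligated hairpins poorly in a heated ligase and PEG reaction, and precipitating afterwards comes too late to help. Competition from excess linker is the next suspect.

1. Add a bead or column cleanup straight after ligation, checking that it recovers trace amounts of your shortest products.
2. Digest in the supplier's buffer with 1 to 2 units for 15 to 30 minutes at 37°C.
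3. Compare your fluorescent substrate digested before and after cleanup on a denaturing gel, checking that cleavage would visibly shift the labelled fragment.

If purified product resists, heat a digested aliquot in 0.1 M NaOH. Cleavage then indicates uncut abasic sites, so try standard USER. Otherwise, reposition the uracil or return to the linear linker. Confirm recovery with replicate dilutions of a known break at your original cycle number.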